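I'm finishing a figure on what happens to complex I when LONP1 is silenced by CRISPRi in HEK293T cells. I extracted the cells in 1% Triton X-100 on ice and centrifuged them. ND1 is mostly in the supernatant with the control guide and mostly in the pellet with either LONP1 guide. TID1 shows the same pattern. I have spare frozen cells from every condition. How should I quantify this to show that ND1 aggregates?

Use the spare cells to add a sonicated comparison first. ND1 is embedded in the membrane, so its Triton pellet may be easily dispersed even if matrix TID1 has formed resistant aggregates. So far you have shown only reduced extractability.

Repeat your extraction at 2 mg/mL protein with protease inhibitors, keep an input sample, and split each lysate. Before centrifuging, give one half eight 5-second sonication pulses on ice, avoiding heat and foam. Spin both at 20,000 × g for 15 minutes at 4°C. After two PBS washes, dissolve each pellet in its starting volume of buffered 8 M urea with 1% SDS, shaking vigorously for an hour. Load equal volumes, plot pellet/(pellet + supernatant), check recovery against input, and show total ND1 separately.

The evidence is too narrow to predict ND1's behavior, so rely on your controls: TID1 should stay pelleted after silencing, with SOD2 and VDAC extracted. An ND1 excess that persists supports aggregation. If it is released, label it detergent-insoluble but sonication-sensitive, without implying that it is correctly folded.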